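A microbiologist naturally assumes that turning tyrosine into phenylalanine mimics an unphosphorylated protein. In the tail of one bacterial kinase, it can mimic the phosphorylated form instead, probably because the discarded hydroxyl group also held neighbouring subunits together.

A modeller assumes that shuffling a trained neural network's connections removes only what it learned. But some neurons can end up with too little inhibition, which probably unsettles their firing, and learning gets undue credit when performance collapses.

Both have taken out more than they meant to.

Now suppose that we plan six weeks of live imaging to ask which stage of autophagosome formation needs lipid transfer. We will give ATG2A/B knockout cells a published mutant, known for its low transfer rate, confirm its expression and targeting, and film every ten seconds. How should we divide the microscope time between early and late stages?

Our mutant is the phenylalanine, or the shuffle, and what may go with it is membrane tethering. Any stage that stalls for want of a tether would be filmed in beautiful detail and wrongly labelled transfer-dependent.

There are reports, thin ones, that ATG2A transfer mutants also tether poorly. And a well-expressed protein can sit on the right membrane without ever catching its partner.

So put a biochemical test ahead of that schedule. Titrate mutant and wild type, measure liposome capture against a no-protein background, and measure transfer with the same lipids. If capture survives, film both stages and concentrate on the stall. If it doesn't, your films cannot say which activity that stage requires.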